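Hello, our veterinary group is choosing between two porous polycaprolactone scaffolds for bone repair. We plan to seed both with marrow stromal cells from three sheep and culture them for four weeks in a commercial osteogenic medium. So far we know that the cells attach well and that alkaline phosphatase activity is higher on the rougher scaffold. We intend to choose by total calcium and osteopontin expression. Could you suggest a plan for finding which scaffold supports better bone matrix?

Start by taking control of the phosphate supply. Commercial media commonly use β-glycerophosphate, and your rougher scaffold has more of the enzyme that cleaves it. Those cells could receive more free phosphate, deposit more calcium and express more osteopontin without building better matrix. Exposure would also drift as cultures mature and reset at every feed.

1. Make your own medium from low-glucose DMEM, 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, with no β-glycerophosphate.
2. Blend 0.3 M solutions of dibasic and monobasic sodium phosphate, roughly 4:1, to pH 7.4, and sterile-filter. A hundredfold dilution adds 3 mM.
3. Titrate around that dose, for example with 2, 3 and 4 mM added. The starting value comes from limited work on human monolayers, and findings vary among laboratories, so test it on your sheep cells and scaffolds.
4. Multiply total calcium by total phosphate for each medium. Precipitation becomes possible above about 5.5 mM², though matrix inhibitors permit some excess. Around 8 is a reasonable start, whereas 20 invites spontaneous deposits.
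5. Include cell-free scaffolds, plus induced constructs without extra phosphate as RNA controls.
6. Culture for 28 days, preparing medium weekly and changing it twice weekly. Assay the spent medium to see whether phosphate holds steady.
7. Use Tris-buffered saline for washing and fixing, never a phosphate buffer. Mince the constructs into 1 M HCl, leave them for 48 hours at 37 °C, and spin down the debris.
8. Quantify calcium by o-cresolphthalein complexone and phosphate by malachite green, then divide moles of calcium by moles of phosphate.

Pick a dose that gives a ratio near 1.63 with little deposit on empty scaffolds, and compare both materials at that dose, reporting amounts and ratios. A much lower ratio suggests precipitation even when infrared spectra look convincing. Because the extract includes protein-bound ions, confirm the phase by X-ray diffraction.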